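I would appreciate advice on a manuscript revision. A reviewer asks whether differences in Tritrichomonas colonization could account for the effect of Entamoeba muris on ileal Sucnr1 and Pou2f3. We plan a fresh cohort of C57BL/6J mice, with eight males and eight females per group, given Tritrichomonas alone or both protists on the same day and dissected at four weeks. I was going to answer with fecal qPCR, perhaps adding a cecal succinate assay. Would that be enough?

Quantify Tritrichomonas in cecal contents, and show the reviewer each mouse's transcripts plotted against that value. Under your conditions, co-infection lowers cecal copies along with Sucnr1 and Pou2f3, but leaves fecal copies no lower. Cecal succinate stays high and tracks burden weakly. Both of your proposed assays would therefore encourage you to dismiss a real difference in colonization.

1. Collect cecal contents, feces and distal ileal tissue from all 32 mice, keeping the samples paired. Skip qPCR of ileal contents, which frequently fails and corresponds poorly to cecal burden in naturally colonized animals.

2. Suspend about 150 mg of contents or feces in 1.5 mL of stool lysis buffer. Bead-beat for 30 seconds, hold at 95°C for five minutes, repeat the beating and purify.

3. Prepare a purified 18S amplicon standard. Its copies/µL equal (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Dilute it from 10⁷ copies to one, run it beside the samples, and report copies rather than organisms.

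4. Measure both transcripts and plot them against cecal and fecal copies in separate panels. Expect cecal burden to predict roughly half or more of the variation, with no clear trend for feces.

5. Fit each transcript against cecal burden, group and sex. If, as is likely, E. muris acts mainly by reducing Tritrichomonas, the two groups should lie near one line. If it also partly suppresses tuft cells, co-infected mice could sit lower at comparable burdens. A shared line could also arise if cecal burden merely marks how much succinate reaches the ileum, so describe that result as consistent with a burden explanation.

6. Should the reviewer want tuft cell counts or gut length, measure them directly and by sex, because cecal burden does not clearly predict either.

Keep the fecal results as confirmation of colonization, and build your reply on the cecal plot.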